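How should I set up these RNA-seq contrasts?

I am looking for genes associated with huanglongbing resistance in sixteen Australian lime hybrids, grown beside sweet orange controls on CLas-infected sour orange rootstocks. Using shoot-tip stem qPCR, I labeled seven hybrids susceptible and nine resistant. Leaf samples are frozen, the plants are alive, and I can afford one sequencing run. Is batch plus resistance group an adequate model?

A gene list from those labels could partly compare resistant plants with other resistant plants. On infected roots, even tip stems can be strongly positive while leaves remain uninfected, probably because qPCR picks up imported bacteria, including dead ones. Batch correction cannot repair the grouping.

Rebuild it before sequencing. Verify rootstock infection, test midribs from your frozen leaves, and resample midribs and flush, ideally for two years. Put two 3–5 cm apical budwood pieces per plant onto healthy sweet orange, tip-prune at three months, and test recipient leaves at months 12 and 24. Once all RNA tissue is collected, cut scions to 5 cm above the union and assay 30-day regrowth. Treat controls identically.

Assign "susceptible" for reproducible leaf infection or control-level transmission. Assign "apparently resistant" when leaves, regrowth, and recipients stay negative while controls become positive. Omit unresolved hybrids, then fit your model with genotype as the unit of replication. Since low-level infection remains possible, check whether your findings survive dropping the stem-positive resistant hybrids.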